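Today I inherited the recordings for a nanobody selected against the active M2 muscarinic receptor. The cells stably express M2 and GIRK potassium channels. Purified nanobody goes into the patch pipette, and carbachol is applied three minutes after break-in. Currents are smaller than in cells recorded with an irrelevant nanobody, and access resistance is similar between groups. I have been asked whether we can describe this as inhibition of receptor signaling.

I would hesitate to equate output with signaling per receptor after hours of coexpression. In yeast, a stabilizing nanobody can apparently escort enough extra receptor to the surface to outweigh G protein competition and raise the response. These cells first meet the nanobody through the pipette, however, and three minutes is too short for meaningful chaperoning. I will compare agonist-evoked current divided by cell capacitance between groups as usual, and report the reduction as inhibition, consistent with competition for the G protein pocket.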